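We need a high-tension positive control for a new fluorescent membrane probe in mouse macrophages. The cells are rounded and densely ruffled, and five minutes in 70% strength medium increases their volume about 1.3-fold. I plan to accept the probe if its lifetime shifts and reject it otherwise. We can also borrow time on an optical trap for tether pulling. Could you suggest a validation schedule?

Book the trap first, because your positive control may not be positive. Apparent area scales as volume to the two-thirds power, so your cells need only about 20% more surface. Ruffles may supply that without tightening the membrane. You could then reject a good probe, or accept one that senses some other consequence of dilution.

That expectation comes from neutrophil-like cells, and results elsewhere are mixed, so test it in your macrophages.

1. Decide what tension increase the control must deliver. Tension scales with tether force squared at fixed bending rigidity, so doubling it requires about 40% more force.
2. Measure force and volume on individual cells at baseline and five minutes, using your imaging substrate. Include isotonic exchanges, and gather enough pairs to resolve your target.
3. Verify that the trap detects the force drop from an actin inhibitor.
4. If dilution leaves force flat, try successively weaker media, using dye exclusion to confirm integrity.
5. Judge the probe only under a condition where force demonstrably changes.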